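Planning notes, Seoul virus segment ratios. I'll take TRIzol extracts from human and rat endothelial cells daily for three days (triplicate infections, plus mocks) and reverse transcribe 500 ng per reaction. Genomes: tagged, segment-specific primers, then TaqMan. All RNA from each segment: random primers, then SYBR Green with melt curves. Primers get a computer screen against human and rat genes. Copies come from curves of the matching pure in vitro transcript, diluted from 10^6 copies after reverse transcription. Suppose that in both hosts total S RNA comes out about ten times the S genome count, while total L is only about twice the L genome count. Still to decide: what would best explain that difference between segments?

I'll start with what each assay counts. The tagged assay sees negative-sense genomes, while random priming sees genomes, antigenomes and mRNA. Taken at face value, there are about nine positive-sense S molecules per S genome and about one per L genome. That suits a hantavirus, which needs abundant nucleocapsid protein from S and very little polymerase from L.

Could calibration produce the gap instead? The standards are pure transcripts diluted after reverse transcription, so their curves test PCR efficiency but don't show how well viral RNA is copied amid 500 ng of cellular RNA. Random and specific primers may respond differently to that background. However, each assay has its matching standard, and any bias shared by S and L cancels when I compare their ratios. I would need a fivefold bias specific to one segment. With short amplicons from deproteinised RNA, I could believe something up to roughly twofold, but fivefold seems unlikely.

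I also wonder whether SYBR Green is counting a host product as S. That product would have to supply about four fifths of the S signal in both species, while escaping the primer screen, the melt curves and the mocks, which is hard to credit. Conversely, false priming could let positive strands leak into the genome count, but tagging suppresses this, and leakage from abundant S mRNA would tend to shrink the difference.

My best explanation is therefore that S accumulates much more mRNA per genome than L does, through greater transcription and possibly greater stability. Seeing it in both hosts fits an intrinsic feature of the virus. I would report the excess as positive-sense RNA, most likely mainly mRNA for S, because these assays don't separate mRNA from antigenome. The smaller L excess could include a substantial share of antigenome.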